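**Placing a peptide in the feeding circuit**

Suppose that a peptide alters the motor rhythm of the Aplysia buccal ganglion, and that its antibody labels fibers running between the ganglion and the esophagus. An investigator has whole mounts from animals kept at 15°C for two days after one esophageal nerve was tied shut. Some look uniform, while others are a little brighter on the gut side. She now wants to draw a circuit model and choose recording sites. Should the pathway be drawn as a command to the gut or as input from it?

In a tied nerve of this kind, the informative change is a slow loss of stain from the stretch that no longer connects to its cell bodies. It takes about three days to become dependable. One day is too early, and two days gives variable appearances, so these whole mounts cannot yet support an arrow in either direction.

Reasoning from fast transport misleads twice. It suggests a wait roughly a third as long as is needed, and it directs attention to a bright band that may never form. The loss probably reflects axonal degeneration, which runs on its own schedule.

To obtain usable material, support an anesthetized animal in chilled, aerated seawater and open 1-1.5 cm of body wall just above the foot, reaching the caudal-ventral buccal mass. Halfway from the ganglion to the first branches, tighten 6-0 silk around one esophageal nerve until it is effectively severed. Spare its partner. Close with sutures and cyanoacrylate, and check that the animal eats after a day.

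**Allow a full 72 hours before fixation.** Leave both nerves on the ganglion and immerse them overnight in 0.1 M phosphate buffer containing 4% paraformaldehyde, 0.2% picric acid and 25% sucrose. After immunostaining, judge each whole segment against the spared nerve, which supplies the baseline needed to separate depletion from accumulation.

Depletion between knot and ganglion supports a mainly peripheral input, so recordings should target the gut. Depletion beyond the knot supports a central output. Surviving fibers do not establish a two-way pathway, since they may still be degenerating. Before committing to the model, seek cells labeled by both the antibody and a biocytin backfill, using several preparations because small neurons often fail to fill.

This interval has a narrow evidential basis and may not be the best one. If nothing fades, leave the arrow undecided and test a longer survival time.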